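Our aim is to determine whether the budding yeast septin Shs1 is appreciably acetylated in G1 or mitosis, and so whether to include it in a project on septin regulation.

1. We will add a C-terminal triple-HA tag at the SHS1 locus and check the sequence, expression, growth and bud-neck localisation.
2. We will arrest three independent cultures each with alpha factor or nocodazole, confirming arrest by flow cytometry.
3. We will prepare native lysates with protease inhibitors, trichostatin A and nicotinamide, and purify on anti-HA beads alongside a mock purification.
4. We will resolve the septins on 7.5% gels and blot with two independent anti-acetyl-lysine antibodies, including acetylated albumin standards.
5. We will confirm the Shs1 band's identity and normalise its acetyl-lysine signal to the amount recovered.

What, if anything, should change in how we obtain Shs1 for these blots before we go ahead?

A weak blot would remove Shs1 from the project, so I am most concerned about anything that could lower its acetylation before it reaches the gel. Loss in the lysate seems reasonably covered, since trichostatin A and nicotinamide inhibit both main deacetylase families. Two antibodies reduce the risk of sequence bias, the albumin standards show that detection works, and flow cytometry will catch failed arrests.

That leaves the protein itself. Every Shs1 molecule examined will carry a C-terminal tag, yet the conclusion is meant to apply to the untagged protein. HA contains no lysines, so I would not expect the epitope to create a signal. However, it sits on the tail of Shs1, a regulatory region that carries other modifications, and an added acidic sequence could alter how an acetyltransferase or deacetylase engages it.

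Would the checks in step 1 reveal that? I doubt it. Shs1 is dispensable for growth in common laboratory strains, so normal growth says little. Bud-neck localisation shows that it joins septin filaments, which it could do with its acetylation badly disturbed. The mock purification identifies background, but recovers no untagged Shs1 for comparison. All the controls could therefore pass alongside a false negative. I cannot say that tag interference is likely, but I am confident this outline would miss it.

Moving the tag to the N terminus would only move the uncertainty. Fortunately, septins form stable complexes in native lysates, so Shs1 can be recovered through a partner. Cdc10 is a sensible handle because it lies at the centre of the octamer, far from Shs1 at the ends, and is much smaller on a gel. Other septins will come along, as they would have in the original purification, but untagged Shs1 may run closer to Cdc3, making band assignment more important.

I would move the triple-HA tag to Cdc10, apply the same strain checks, and blot the untagged Shs1 that co-purifies. For step 5, I would include the same purification from an shs1Δ strain, to confirm that both the protein band used for normalisation and its acetyl-lysine signal disappear. The rest can proceed as written.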